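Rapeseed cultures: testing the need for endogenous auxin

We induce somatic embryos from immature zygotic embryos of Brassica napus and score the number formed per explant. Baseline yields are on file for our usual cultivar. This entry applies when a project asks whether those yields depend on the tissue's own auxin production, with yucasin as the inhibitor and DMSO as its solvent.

1. Run a timing pilot first. Expose some explants to yucasin at dissection and others after one day on inhibitor-free induction medium. In Arabidopsis, immediate exposure can kill them all, whereas the delay permits survival. Only one laboratory has described this, and rapeseed may behave differently.
2. Give each schedule a matched solvent control, and transfer every group on day 1. Otherwise, handling differs along with timing.
3. Include several concentrations. The Arabidopsis range of 50–150 µM is only a starting point.
4. Note which explants grow and which bleach and arrest. Counting embryos alone would overstate the need for auxin, since dead tissue produces none, and thriving controls would not reveal the error.
5. Use a schedule and dose that keep treated tissue alive for the main experiment. Report survival beside yield so that readers can separate the two.
6. Confirm any reduction with L-kynurenine and IAA rescue, each titrated for rapeseed, because survival alone does not establish specificity.
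7. Mark any zero without survival records as inconclusive, and repeat it with the inhibitor-free day.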